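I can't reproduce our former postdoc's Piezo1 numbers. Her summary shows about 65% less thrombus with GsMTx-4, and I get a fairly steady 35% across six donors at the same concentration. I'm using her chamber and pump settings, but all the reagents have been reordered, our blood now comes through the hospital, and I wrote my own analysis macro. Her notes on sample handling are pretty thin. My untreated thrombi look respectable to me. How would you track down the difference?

I'd check the analysis first because it costs nothing, though my best bet among the reagents is the new GsMTx-4. A steady 35% across six donors suggests a systematic difference.

1. Run your macro on her raw images, or her method on yours. Confirm that you use the same endpoint and time point, since volume can fall much more than coverage. If her images give you 35%, you've found it.
2. Compare the peptide's supplier, form and net content. Make a fresh stock in low-binding tubes, freeze single-use aliquots, and test one, two and four times your usual concentration, alongside her lot if any survives. Reaching 65% at a higher dose suggests lower potency, though off-target effects can also grow.
3. Compare hospital blood with a fresh local draw, ideally from the same donor. Match her anticoagulant and any recalcification, and ask about delays and pneumatic tubes. Good untreated thrombi don't rule out a changed dependence on Piezo1 or P2X1. GsMTx-4 can partly inhibit P2X1 too, so desensitisation in transit might explain some of the gap. In both bloods, run vehicle, GsMTx-4, 1 µM NF449 to block P2X1, and both drugs. Suspect this if NF449 alone inhibits only the fresh blood. Comparing both drugs against NF449 alone gives the P2X1-independent effect.
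4. Compare collagen type and coating concentration, since a stronger surface can mask partial inhibition.

Meanwhile, ask her about preincubation time, temperature and her individual donor values, including exclusions. Old order records may fill other gaps.

If none of this closes the gap, her estimate may have come from a few strong responders. Report your 35% as GsMTx-4-sensitive, with its confidence interval, as you've reproduced the direction of the effect. Attributing it to Piezo1 needs genetic evidence.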